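A marker is known to be specific only among the things on which it was tested. Fly geneticists use the driver moody-GAL4 to alter genes in one kind of surface glial cell. In the young larval brain it also acts in deeper glia, so an effect may be attributed to the wrong cells.

Similarly, an antibody meant to detect two phosphates on myosin light chain also detects a singly phosphorylated mutant on blots. It probably looks specific in ordinary samples because that single form is rare there. The mechanisms differ, but both labels cover more than their names promise.

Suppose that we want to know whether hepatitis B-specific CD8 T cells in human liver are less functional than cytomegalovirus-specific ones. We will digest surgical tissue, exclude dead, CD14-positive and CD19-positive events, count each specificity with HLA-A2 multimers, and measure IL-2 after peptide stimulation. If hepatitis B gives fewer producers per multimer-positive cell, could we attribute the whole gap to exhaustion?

CD14, like the driver and the antibody, is being trusted beyond its home ground. Its intended target is the monocyte, but liver CD8 T cells can acquire it, and these make more cytokine. They can also be over twice as common among hepatitis B-specific cells. Since our gate removes what it marks, it could exaggerate the gap by deleting good responders unevenly. Findings on their abundance vary between labs, so check locally before interpreting the difference.

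1. Put CD14 in a dedicated channel and block Fc receptors.
2. Dump CD19. Do not substitute HLA-DR or CD36 for CD14, since the same T cells carry them.
3. Gate lymphocytes, strict singlets and live CD45-positive, dump-negative, CD3-positive, CD8-positive cells.
4. In freshly stained cells, measure the CD14-positive fraction for each specificity against a fluorescence-minus-one control.
5. Compare responses with those cells included, reporting both subsets and their unstimulated values.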